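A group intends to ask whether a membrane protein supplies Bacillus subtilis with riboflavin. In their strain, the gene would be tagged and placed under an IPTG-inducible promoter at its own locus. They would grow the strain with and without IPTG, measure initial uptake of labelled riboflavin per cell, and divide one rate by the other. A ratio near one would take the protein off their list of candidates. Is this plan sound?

To see what the ratio measures, build each rate from its parts.

Let P be uptake in the unmodified parent. Let b be the fraction of that activity retained by the engineered strain with expression on, apart from any direct effect of IPTG. Let d be that direct effect, assumed proportionally equal in both strains, and let k be the fraction of activity left after depletion. Then:

Induced rate = P × b × d.

Uninduced rate = P × b × k.

Uninduced rate / induced rate = k/d.

The factor b cancels. A strain with normal uptake and one with badly impaired uptake can therefore both give a ratio of one. A low b is known in a Plasmodium falciparum line with a tagged, regulated channel protein. Whether it occurs in this bacterium has to be measured, and healthy growth cannot answer that.

The missing terms come from the parent:

1. Grow parent and engineered strain, each with and without IPTG, to the same growth phase. Measure absolute uptake in at least three independent trials.
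2. Calculate d as treated parent divided by untreated parent. If it differs from one, adjust the dose or carry the correction through.
3. Calculate b as induced strain divided by treated parent, and b × k as uninduced strain divided by untreated parent.
4. Only then calculate k by dividing the second of those ratios by the first.

A k clearly below one shows that the protein contributes. If b is acceptably close to one, the induced strain is a good reference. A low b does not reveal its own cause, so blot against the parent with an antibody to the native protein and test an independent isolate. If k is near one, consider a deletion and check paralogue transcripts.

The group should add the parent. If both arms prove equally low, they should report an impaired strain with no detectable further effect of depletion, and keep the protein on their list.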